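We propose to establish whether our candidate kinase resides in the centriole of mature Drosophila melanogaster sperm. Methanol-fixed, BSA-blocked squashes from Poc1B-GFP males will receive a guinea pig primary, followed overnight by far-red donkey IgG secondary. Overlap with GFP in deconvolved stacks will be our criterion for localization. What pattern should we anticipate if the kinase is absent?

Review: The criterion rests on position alone. Overlap can establish where a dye is, but cannot identify what holds it there, so a reagent that sticks near the reference marker passes the test.

Here you should anticipate a spot partly overlapping Poc1B-GFP even without the kinase. Most donkey and goat IgG secondaries, whatever their dye, mark this region unaided, for reasons still unexplained. You could end up announcing a false centriole component.

I would rewrite the aim to minimize whole mammalian IgG. Specify a VHH nanobody or chicken IgY secondary, as the few examined leave the site dark. Require a blank secondary-only control under identical conditions on mature sperm, since younger cells can hide the problem. Because the guinea pig primary might also bind, add matched nonimmune IgG, and confirm any positive result by its disappearance in sperm lacking the kinase.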